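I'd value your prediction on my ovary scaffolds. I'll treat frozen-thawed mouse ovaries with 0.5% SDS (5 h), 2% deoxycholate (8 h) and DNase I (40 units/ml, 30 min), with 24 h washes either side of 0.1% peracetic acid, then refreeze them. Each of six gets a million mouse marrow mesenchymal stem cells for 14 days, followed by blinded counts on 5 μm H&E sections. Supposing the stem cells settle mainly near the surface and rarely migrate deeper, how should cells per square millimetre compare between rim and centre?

Counting nuclei on H&E works well for a reseeded scaffold provided the original nuclei are gone, because the stain cannot tell a stem cell from a leftover ovarian cell. Detergent decellularisation is most straightforward in thin or perfusable tissues, and it relies on reagents reaching the middle and debris getting out. An intact ovary is densely cellular and is being treated by immersion, so I would first ask whether retained central nuclei could flatten or reverse your gradient.

Size is on your side here. A mouse ovary is only roughly 1–2 mm across, so the centre is within about a millimetre of the solution. Freezing and thawing, 13 hours of detergent and long washes should disrupt cells throughout. The 30-minute DNase step may leave some DNA in the core, but to erase the difference it would have to leave recognisable nuclei at a density approaching that of the seeded rim. Diffuse residue or a few remnants is much more likely, and a section of unseeded scaffold would show that background.

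The method also assumes that the material is fit for cells to live on. Retained SDS or peracetic acid could kill them, but two 24-hour washes are substantial for so small a piece of tissue. With a million cells offered to each scaffold, even modest attachment would populate the surface. Poorer survival in the core would only strengthen the gradient that you have supposed.

I expect clearly more cells per square millimetre at the rim than in the centre, probably severalfold or more as a rough estimate, with some central fields nearly empty. The exact ratio will depend on how wide you define the rim. Use sections through the middle of each ovary, since a grazing section shows surface tissue even at its apparent centre.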